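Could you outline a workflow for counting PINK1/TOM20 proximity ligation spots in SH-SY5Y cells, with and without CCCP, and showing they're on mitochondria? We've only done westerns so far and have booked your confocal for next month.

I would use Duolink PLA with an antibody counterstain for mitochondria, because CCCP collapses the membrane potential that MitoTracker uptake depends on, and MitoTracker Red CM-H2XRos can itself lower spot counts, at least with green detection. Start now by testing rabbit anti-PINK1 and mouse anti-TOM20 in ordinary immunofluorescence, at around 1:100 and 1:200 respectively. PINK1 is the weak link, as many antibodies that work on westerns stain nonspecifically, so check yours against knockdown or knockout cells.

Seed onto poly-D-lysine-coated chamber slides, aiming for 50 to 70% confluence. Treat with 10 µM CCCP or DMSO for about 3 hours, or whatever gave clear PINK1 accumulation on your blots. Overnight treatment risks mitophagy and TOM20 loss. Fix in warm 4% PFA for 15 minutes, permeabilize in 0.2% Triton for 10 minutes, and wash gently, since these cells lift easily.

Block for an hour at 37 °C and add primaries overnight at 4 °C. Follow with PLUS and MINUS probes for 60 minutes, ligation for 30 and amplification for 100, all at 37 °C in a humid chamber, with the kit washes between. Use red detection, then counterstain with an Alexa Fluor 488-conjugated antibody against HSP60 or ATP5A and mount with DAPI. Stable mito-GFP is a good alternative if you already have the line. Include each primary alone and CCCP-treated PINK1-depleted cells, your best specificity control.

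On the confocal, take sequential z-stacks with a 63x oil objective at 0.3 µm steps, keeping settings fixed and choosing fields without looking at the PLA channel. Aim for 50 cells per condition in each of three independent experiments. In Fiji or CellProfiler, count spots per cell and the fraction within a mitochondrial mask, comparing that with randomly placed cytoplasmic spots. Judge overlap in single planes, since projections can create false overlap. Use experiment means for statistics.

Expect few spots with DMSO and a clear rise with CCCP. Try one pilot on a widefield microscope before your booking, with and without the counterstain in both conditions. If it lowers counts, count in unstained wells and show location in parallel stained ones. If endogenous signal is too weak, use modestly expressed tagged PINK1 with an anti-tag antibody.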